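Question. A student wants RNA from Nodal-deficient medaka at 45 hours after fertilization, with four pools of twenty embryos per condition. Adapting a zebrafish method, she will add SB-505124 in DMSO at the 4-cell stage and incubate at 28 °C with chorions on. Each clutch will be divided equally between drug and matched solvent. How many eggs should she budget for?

Model answer. Variation between clutches is the usual concern, but splitting each one balances it across conditions.

Any egg budget assumes a survival rate, and hers rests on a treatment stage chosen for a different fish. The age at which a drug is tolerated can differ between species, so survival cannot be borrowed along with the method. Medaka exposed to this inhibitor before the blastula stage are reported to disintegrate, by an unknown mechanism and at an unknown frequency. Her treated pools would probably fall short, and any survivors might be unrepresentative. No reliable surplus can be calculated.

She should first move dosing to the blastula stage, confirming stages 10–11 by eye at roughly 6–8 hours. Continuous exposure to 7.5 µM from then gives whole embryos with missing somites, severe neural defects and often cyclopia. The design needs 160 embryos, 80 per condition. She should pilot one clutch on the revised schedule, count disintegrated embryos separately, and divide 80 by each condition's usable fraction to obtain her budget.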